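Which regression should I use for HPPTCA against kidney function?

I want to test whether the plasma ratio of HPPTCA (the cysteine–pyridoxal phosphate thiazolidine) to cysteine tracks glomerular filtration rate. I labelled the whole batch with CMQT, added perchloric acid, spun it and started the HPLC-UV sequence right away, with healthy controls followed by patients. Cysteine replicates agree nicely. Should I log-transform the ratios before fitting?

**Best answer:** Fitting now could produce a false kidney effect, because your controls had less time to react. Remaining CMQT labels HPPTCA slowly after acidification, while cysteine hardly changes, so your ratio climbs along the queue.

Prepare new aliquots and calibrators. After adding acid, keep them at room temperature for five hours without neutralizing or removing CMQT, then spin and inject in random order. The signal should hold for at least 48 hours. These are one lab's timings, so confirm them with hourly and next-day injections. Then choose your regression.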